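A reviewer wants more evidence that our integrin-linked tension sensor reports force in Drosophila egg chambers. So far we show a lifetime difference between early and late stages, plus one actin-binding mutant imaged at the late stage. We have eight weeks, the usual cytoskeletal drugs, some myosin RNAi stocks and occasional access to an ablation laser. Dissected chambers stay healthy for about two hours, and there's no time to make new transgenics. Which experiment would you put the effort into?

I'd put the effort into acute myosin inhibition, imaging the same late-stage chambers before and after, with the actin-binding mutant treated alongside. A shift confined to the sensor would argue strongly for force.

- Start with Y-27632 at 100 to 200 µM for 20 to 30 minutes, plus vehicle controls, and confirm that basal myosin drops. Avoid blebbistatin, which works poorly on fly myosin II.
- Aim for 10 to 15 chambers per group across three days. Sensor lifetime should fall towards the mutant's, perhaps only partway. If inhibition is weak, try latrunculin, though it also disrupts adhesions.
- Image the mutant at the early stage too, since your stage difference could otherwise reflect the environment. Before calling it a no-force baseline, check that it localises like the sensor and reads shorter, which is usual but not guaranteed.

Set up follicle-cell RNAi crosses now as backup. I'd skip ablation, given scarce access and few photons from brief, local responses.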